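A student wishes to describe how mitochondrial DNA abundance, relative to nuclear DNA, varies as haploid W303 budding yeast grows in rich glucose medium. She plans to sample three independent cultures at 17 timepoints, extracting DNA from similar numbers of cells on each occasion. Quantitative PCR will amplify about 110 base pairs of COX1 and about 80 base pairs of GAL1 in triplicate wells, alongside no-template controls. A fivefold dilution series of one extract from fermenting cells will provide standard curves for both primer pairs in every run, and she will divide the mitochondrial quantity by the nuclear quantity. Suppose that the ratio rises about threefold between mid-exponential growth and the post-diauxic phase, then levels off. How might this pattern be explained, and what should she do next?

Let's start with the DNA inside the cell. As glucose runs out, cells accumulate in G1, so nuclear DNA per cell falls. That raises our ratio, but probably by only about 1.5-fold, and at most twofold, which cannot explain the whole rise.

During extraction, unbroken cells retain both genomes, so tougher post-diauxic walls mainly cost us yield. Purification could favour one genome, but that preference would have to change severalfold with growth phase to create this pattern, which is unlikely.

In the wells, both short targets tolerate shearing, and separate standard curves account for primer efficiency. Provided samples fall within those curves, dividing the quantities gives us a valid fold change relative to the fermenting extract, though not absolute copies.

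We can therefore read this as a real increase in mitochondrial DNA per nuclear genome. Most likely, mitochondrial replication continues as division slows and glucose repression lifts, with G1 accumulation contributing, until both genomes settle at steady levels. Next, she should align the rise with glucose depletion and measure nuclear DNA content by flow cytometry to estimate the change per cell. Comparing exponential cultures in glucose and in ethanol or glycerol would then test whether respiratory growth raises the ratio without saturation.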